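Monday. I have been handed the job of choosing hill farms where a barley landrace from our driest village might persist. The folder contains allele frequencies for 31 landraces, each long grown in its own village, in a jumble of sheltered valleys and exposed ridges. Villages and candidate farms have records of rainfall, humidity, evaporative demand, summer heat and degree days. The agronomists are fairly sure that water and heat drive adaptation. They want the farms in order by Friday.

My instinct is to fit everything together, but these variables overlap heavily. With 31 villages, I would get unstable coefficients and probably a scrambled order. The drivers are likely here, so I will accept counting shared effects twice to reduce that noise.

I will standardize, run five single-variable latent factor mixed models, and bind their effects into B, with L SNP rows. Each farm's geometric offset is dᵀBᵀBd/L, where d holds its differences from the source village. The lowest goes first. This lacks field validation, so I will flag disagreements with Euclidean distance.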